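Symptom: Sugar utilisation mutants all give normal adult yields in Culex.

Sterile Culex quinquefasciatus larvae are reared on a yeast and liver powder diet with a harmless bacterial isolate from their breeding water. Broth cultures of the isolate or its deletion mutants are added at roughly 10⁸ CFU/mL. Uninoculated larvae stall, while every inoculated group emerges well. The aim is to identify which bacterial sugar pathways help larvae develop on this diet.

Possible cause: The inoculum may be feeding the larvae. Large numbers of broth-grown cells probably provide metabolites that a small population would have to make from the diet. Adding replicates or finer growth measurements at the same dose leaves this compensation intact.

Evidence for the effect comes from E. coli fatty acid degradation in Aedes aegypti on fish food. It is untested in this system, and the following procedure checks for it.

Action:

1. Lower the starting dose before changing anything else. Compare every mutant with its isogenic parent at about 10³ CFU/mL and, in parallel, at 10⁸. Use washed cells, confirm doses by plating, match food rations and retain uninoculated controls.
2. Establish that the parent supports development dependably at the low dose. If necessary, increase it to the lowest level that works.
3. Inoculate sterile first instars in separate wells. Five independent replicates are a reasonable starting point. Log adults, stalled larvae and deaths daily for 14 days, or longer if the parent group needs it.
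4. Measure viable bacteria in the water at several times and in fourth instars. Do not substitute high-dose counts for low-dose ones, since colonisation defects can depend on dose.
5. Analyse emergence with a binomial mixed model, `adult ~ strain * dose + (1 | replicate)`. Test each mutant against the parent within each dose, with a multiple-comparison correction.

Interpretation:

- Reduced emergence with normal bacterial counts suggests a metabolic contribution. Recovery at 10⁸ indicates masking. Verify the hit by complementation.
- Reduced emergence with reduced counts may reflect only weak proliferation or colonisation.
- Similar emergence at both doses supports dispensability only if the low-dose confidence interval excludes a meaningful loss. Report the dose and diet with that conclusion.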